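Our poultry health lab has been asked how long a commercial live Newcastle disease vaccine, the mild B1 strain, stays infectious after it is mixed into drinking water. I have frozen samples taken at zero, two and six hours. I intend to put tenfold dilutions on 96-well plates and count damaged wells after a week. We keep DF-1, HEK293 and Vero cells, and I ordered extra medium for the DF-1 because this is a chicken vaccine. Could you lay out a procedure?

Most people would start with chicken cells, but a cell can support replication without looking infected. With the similarly mild LaSota strain, DF-1 may show nothing, and HEK293 may show only scattered round cells. Overlooked infection would make live vaccine seem dead. Begin with adherent Vero in serum-free VP-SFM, where damage tends to be easier to see.

That advice rests on limited experience with LaSota vectors and may not carry over to B1. First titrate your actual vaccine on triplicate plates in each candidate cell and medium combination. Keep the one with early, obvious damage, the highest titer and healthy uninfected wells. A GFP virus cannot stand in for this check, because visibility varies between constructs.

1. Plate 15,000 Vero cells per well in 100 µL of VP-SFM with glutamine.
2. A day later, exchange the medium for 100 µL of each tenfold dilution containing 1 µg/mL TPCK-trypsin, using eight wells per dilution. Include fresh vaccine as a positive control, and mocks with matching water and trypsin.
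3. Keep the plates at 37°C and inspect them on days 4 and 7. Count a well if it has clusters of rounded cells or a broken monolayer that the mocks lack.
4. Compute log10(TCID50/mL) = x + d(S − 0.5) − log10(V). Here x is the log10 reciprocal of the last dilution with every well positive, and S totals the positive fractions from that dilution onward, including it. Your log10 dilution step, d, is 1, and your inoculum, V, is 0.1 mL.
5. After scoring, add 100 µL of Alamar blue diluted 1:10 in PBS. Wait four hours and take absorbance at 570 nm minus that at 600 nm. Infected wells stay blue, so place the cutoff below all mocks.

Subtract each later log titer from the starting one. Replicate plates vary by roughly a third, so interpret small losses cautiously.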